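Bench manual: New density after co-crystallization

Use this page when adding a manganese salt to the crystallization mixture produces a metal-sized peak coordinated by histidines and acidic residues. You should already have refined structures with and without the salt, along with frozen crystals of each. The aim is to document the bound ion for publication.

1. Always schedule measurements at zinc's edge alongside manganese's. Contaminating zinc can be the chief occupant of a site that appears only with manganese, and a positive manganese result cannot exclude it.
2. Excite both crystal types at about 12 keV and scan candidate edges, because fluorescence may reveal further competitors.
3. Keeping the dose low, measure one crystal at 6.50, 6.60, 9.60 and 9.70 keV, and around other candidates' edges. Pairs are necessary because manganese also scatters at zinc energies.
4. Build anomalous maps with identical phases and resolution. To make them comparable, calculate f″(S) × site peak / mean sulfur peak, with f″(S) values of 0.8, 0.8, 0.4 and 0.4, respectively.
5. Divide each edge's jump by 3.4, the change in f″, for an approximate occupancy.
6. Record two jumps as a mixture. Name one metal only when sound data exclude other jumps, and otherwise write "provisional," because refinement can mask mixing.
7. Regrow the same crystal form with 1 mM MnCl₂ and 10 µM ZnCl₂. Zinc's relative signal should strengthen if it competes.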